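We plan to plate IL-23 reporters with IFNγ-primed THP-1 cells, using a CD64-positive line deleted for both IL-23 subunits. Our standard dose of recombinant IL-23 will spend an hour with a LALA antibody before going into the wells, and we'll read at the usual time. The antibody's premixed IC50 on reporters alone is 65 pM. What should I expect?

Putting those cells together does resemble a troublesome arrangement, in which a blocker has to intercept a signal streaming from the responder's neighbours. When THP-1 cells secrete IL-23, that is probably why a silenced antibody's IC50 rises about tenfold, while wild-type IgG1, able to anchor on CD64, stays near baseline.

The penalty needs a local source, though, and your line cannot make IL-23. All the cytokine arrives from the tube, having already met the antibody. Expect about 65 pM, and run your ordinary dilution series centred on that value.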